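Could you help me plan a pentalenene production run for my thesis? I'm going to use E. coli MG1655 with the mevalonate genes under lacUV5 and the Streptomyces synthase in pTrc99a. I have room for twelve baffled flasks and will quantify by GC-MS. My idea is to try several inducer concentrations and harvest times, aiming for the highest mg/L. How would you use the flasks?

The pairing of pTrc99a with a lacUV5 pathway is what stands out. For pentalenene it delivers only around one-third of the titre available from a T7 system, so your screen would be tuning the weaker strain. Insufficient synthase is the probable reason, though precursor supply may also differ.

First, move the gene into pBbE7a. Change hosts as well, because ordinary MG1655 has no T7 RNA polymerase, and DH1(DE3) does. Carry the pathway on a medium-copy p15A plasmid.

Next, assign three flasks to that strain and three to DH1(DE3) with the same pathway plasmid and your trc construct. This keeps a host difference out of the comparison.

Use EZ rich medium containing 10 g/L glucose at 37°C. When OD600 reaches roughly 0.6, induce with 0.5 mM IPTG, overlay with 20% decane and shift to 30°C for 72 hours. Copy these conditions before adjusting any of them.

If T7 leads, as expected, spend the other six flasks on its induction and harvest time.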